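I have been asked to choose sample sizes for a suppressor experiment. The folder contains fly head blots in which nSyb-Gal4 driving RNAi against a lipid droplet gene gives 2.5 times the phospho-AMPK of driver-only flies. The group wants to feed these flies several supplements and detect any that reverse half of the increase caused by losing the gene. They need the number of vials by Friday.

My calculation depends on how much of that increase belongs to the gene. Neuronal hairpin expression alone can roughly double or triple this signal, and driver-only flies cannot reveal that. The evidence is narrow, so I need our own baseline. I will drive a matched luciferase hairpin and two unrelated hairpins, rearing and blotting them alongside the knockdown. Knockdown divided by luciferase, with its confidence interval, gives the effect to plan around. Unless the knockdown clearly exceeds those controls, I have no demonstrated gene effect for a supplement to reverse.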